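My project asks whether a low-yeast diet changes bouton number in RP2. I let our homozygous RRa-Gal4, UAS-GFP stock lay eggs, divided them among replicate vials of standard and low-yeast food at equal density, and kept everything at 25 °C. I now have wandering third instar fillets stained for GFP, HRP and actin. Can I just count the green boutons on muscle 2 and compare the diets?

Trace the GFP-positive axon onto muscle 2 and count the boutons that belong to it, just as you propose. Tracing matters most because this muscle has other inputs, which HRP also stains.

This driver can cause trouble after an outcross, when third instars with one copy of the driver-GFP chromosome may show only aCC on muscle 1. Your eggs came straight from the homozygous stock. Both diet groups therefore carry two copies, RP2 should be labeled, and you need no new crosses.

1. Code the slides so that you cannot tell which diet you are scoring.
2. Choose the same segments in every animal, such as A3 and A4, and exclude torn muscles by a rule fixed in advance.
3. Collect stacks through the whole terminal using consistent settings. As you go, note the fraction of hemisegments with a green ending on muscle 2. Labs have had mixed results with this driver's pattern, and this tally confirms it in your own material.
4. Define a bouton consistently as a distinct swelling along the labeled branch, using HRP to confirm its outline. Record an unlabeled terminal as unscorable rather than as zero boutons.
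5. Measure muscle 2 area in the actin channel. Poorly fed larvae can have smaller muscles, and bouton number tends to follow muscle size.
6. Average the hemisegments within each larva. Compare diets using vial means or a mixed model with vial as a random effect, since food was assigned by vial.
7. Report the difference with its confidence interval, both before and after accounting for muscle area.

The larvae on standard food are the right control, because they share the genotype, temperature and developmental stage of the low-yeast group. Provided labeling is similarly reliable on both foods, you can read a difference in counts as an effect of diet on the RP2 terminal.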